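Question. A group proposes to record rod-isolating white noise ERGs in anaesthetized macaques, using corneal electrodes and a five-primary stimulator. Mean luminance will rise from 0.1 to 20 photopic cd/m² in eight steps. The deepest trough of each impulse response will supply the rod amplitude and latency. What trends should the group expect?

Model answer. The method presumes that the deepest trough represents one process throughout. Where several pathways contribute to a summed signal, changing conditions can alter which dominates, even reversing the sum, and there will still be a deepest trough.

The ordinary rod response should eventually weaken as light increases, but the reported values might rebound or jump, overstating its persistence. For macaques this is only a suspicion. It comes from mice expressing human L-opsin, where rod stimulation at about 2.5 to 10 cd/m² can evoke a nearly full-sized, inverted cone-like response. Even there, laboratories disagree and the mechanism is unproven.

To check, the group should add cone-isolating and steady-background recordings at each step. Before choosing troughs, it should compare each rod trace, sign included, with noise, the dimmest trace and the negated cone trace. Only rod-shaped responses belong in the trends, with inverted levels reported separately.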